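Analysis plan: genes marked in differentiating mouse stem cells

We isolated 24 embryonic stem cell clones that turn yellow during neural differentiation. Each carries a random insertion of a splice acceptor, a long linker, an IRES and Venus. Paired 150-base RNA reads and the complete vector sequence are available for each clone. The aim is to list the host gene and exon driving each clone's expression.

Fluorescence-producing transcripts must retain the Venus coding sequence, whereas a cryptic acceptor just before Venus can remove the linker and IRES. Searching beside the designed acceptor could therefore miss the main transcript.

We will search both orientations for the first bases of Venus, using enough to exclude genomic matches, and require mates to match Venus. We will follow each read upstream until it stops matching the vector, trim the vector bases, and map the remainder. Accepted junctions must follow a vector AG and coincide with a host splice donor, wherever the design placed them.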